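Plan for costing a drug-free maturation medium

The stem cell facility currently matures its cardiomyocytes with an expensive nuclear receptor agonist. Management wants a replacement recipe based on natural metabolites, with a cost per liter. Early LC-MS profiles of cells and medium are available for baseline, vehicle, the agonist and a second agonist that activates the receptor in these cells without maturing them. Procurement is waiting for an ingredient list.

Costing will follow ingredient validation. A recipe built from the largest cellular increases could contain only bystanders, while omitting an active metabolite that falls because cells export it.

We will discard medium ingredients and changes shared with vehicle, then analyze both rises and falls by ANOVA and Tukey's test. Priority goes to metabolites for which the effective agonist differs from both vehicle and the second agonist, with those two remaining alike. Other differences between agonists follow, and common responses come last.

Because dilution can hide secreted compounds from peak picking, we will extract each candidate's raw medium signal by mass and retention time, with no threshold. Those accumulating outside will move up, whatever happens inside. Undetected candidates will stay on the list.

The exact leading molecules will undergo dose testing for maturation and viability. This step is essential because the selection strategy has little validation, and many decreases reflect ordinary consumption. Only confirmed ingredients will be costed, as effective grams per liter multiplied by price per gram, added to the base medium cost.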